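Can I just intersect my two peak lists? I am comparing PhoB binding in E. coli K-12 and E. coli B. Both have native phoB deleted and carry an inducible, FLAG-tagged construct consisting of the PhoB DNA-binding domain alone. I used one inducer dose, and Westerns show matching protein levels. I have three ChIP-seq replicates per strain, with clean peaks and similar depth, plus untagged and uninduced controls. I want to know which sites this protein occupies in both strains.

**Best answer:** A hasty intersection would count peaks that barely miss the cutoff as strain differences. With that checked, your plan is sound.

A single dose becomes misleading when binding depends on phosphorylation. The phosphorylated fraction of a response regulator can differ about fivefold between strains, hiding sites in either one despite equal abundance. That calls for low and high induction in each strain, read alongside Phos-tag measurements. Your construct, however, has no receiver domain, so it lacks the aspartate that gets phosphorylated. You have also matched abundance, so go ahead with your existing data.

1. Align the genomes to identify corresponding regions.
2. Remove artifacts using your controls, and apply identical thresholds, such as enrichment above four and an irreproducible discovery rate below 0.05.
3. Intersect the lists and compare enrichment at each site, keeping promoter and non-promoter peaks separate.
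4. Revisit unmatched sites at a relaxed cutoff, then look for deletions or promoter changes.

Labs report mixed results on such strain effects, so check them directly if you move to full-length PhoB.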